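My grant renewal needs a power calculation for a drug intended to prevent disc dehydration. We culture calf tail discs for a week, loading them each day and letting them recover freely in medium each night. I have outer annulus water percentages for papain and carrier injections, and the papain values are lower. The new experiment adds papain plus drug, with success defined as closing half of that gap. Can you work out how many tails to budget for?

Hold off on using that gap as your effect size. Carrier discs can gain outer annulus water in culture, leaving papain discs looking dry at a native level. Potentially the whole gap is control swelling, and your drug would then succeed by making tissue wetter than fresh.

Start with a pilot, since the evidence is modest and not every lab sees this. Randomly allocate each tail's discs to carrier, papain or sampling on dissection day. Use one washing routine and one harvest point in the loading cycle. Estimate the three pairwise differences in outer annulus water, allowing for tail and correcting the intervals for multiplicity. Carrier minus fresh tells you whether your controls swell. Fresh minus papain is the loss a drug could prevent.

If there is a real loss, use half of it as your effect size, with the standard deviation of within-tail differences, in a paired power calculation. Halving an effect roughly quadruples the tails required. If the fresh minus papain interval lies inside a prespecified negligible range, choose another endpoint, such as nucleus glycosaminoglycan.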